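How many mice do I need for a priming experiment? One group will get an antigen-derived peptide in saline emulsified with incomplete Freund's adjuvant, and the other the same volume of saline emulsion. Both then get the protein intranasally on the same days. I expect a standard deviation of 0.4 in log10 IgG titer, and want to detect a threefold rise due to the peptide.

Best answer: Your calculation rests on a gap between two injected groups, so first ask what could open that gap. Any ingredient unique to the comparator can move the baseline, and extra animals only measure the misleading difference more precisely. In priming work, the ingredient to watch is an unrelated control peptide, which can depress later titers about threefold and mimic the very gain you want.

Your comparator contains no peptide, though. It is already an adjuvant-only group, and everything in it also goes into the test mice, so the ordinary two-group calculation applies.

For 80% power, use about 16s²/d² per group. Threefold is roughly half a log, giving 16 × 0.16/0.25, or just over ten. Take eleven or twelve per group, run them concurrently, and compare mean log10 titers.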